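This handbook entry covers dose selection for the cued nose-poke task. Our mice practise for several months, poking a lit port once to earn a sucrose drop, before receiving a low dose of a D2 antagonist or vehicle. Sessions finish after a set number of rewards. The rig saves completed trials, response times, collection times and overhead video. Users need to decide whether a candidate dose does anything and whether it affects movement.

1. Record one prediction for cued poking and another for spontaneous movement. Weak dopamine blockade can reduce wandering while sparing a well-rehearsed response, possibly because practice makes that response less dependent on dopamine.

2. Track the video even when task scores look normal. Collection time cannot settle the motor question, because the trip to the sucrose is also rehearsed.

3. Divide distance travelled by session minutes, since mice finish at different times. Compare each animal with its own vehicle sessions from the same experiment.

4. Score the port area, reward area and remaining floor separately. A decline only near the port suggests altered engagement, whereas a decline everywhere suggests motor suppression.

5. Log the dose as active if movement declines while poking holds. Try a longer injection-to-test interval before increasing it, because exposure may still be rising.

6. Confirm with a second D2 antagonist, since one compound may have unrelated effects. Support for this order of sensitivity is narrow, so verify it on this rig. Reduced movement alone does not demonstrate an action in the brain.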